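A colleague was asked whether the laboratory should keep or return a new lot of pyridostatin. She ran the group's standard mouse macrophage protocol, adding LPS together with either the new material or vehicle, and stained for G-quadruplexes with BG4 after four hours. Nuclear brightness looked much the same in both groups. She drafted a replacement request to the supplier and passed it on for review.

Hold the request, because a good lot could give this picture. Concurrent LPS can cancel pyridostatin's effect on BG4 staining while leaving its suppression of cytokines intact.

She should retest the lot against vehicle in unstimulated macrophages, keeping the usual concentration and four-hour incubation. For each of three independent repeats, she should divide average nuclear BG4 in treated cells by the vehicle average. If the quotient is consistently above one, the material is behaving as a stabilizer, and her first stain gives no grounds for returning it.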